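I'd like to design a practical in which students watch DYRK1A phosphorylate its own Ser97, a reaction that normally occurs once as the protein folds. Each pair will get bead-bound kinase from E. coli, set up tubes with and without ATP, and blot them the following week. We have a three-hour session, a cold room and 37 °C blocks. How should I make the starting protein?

You are asking a one-time event to wait until the class arrives. That means stopping the protein short of it while leaving it otherwise ready. The difficulty with any unselective way of stopping a process is that the preparatory steps can stall too.

Cold will keep p-Ser97 low, but it probably also suppresses the activation-loop tyrosine phosphorylation that seems to come first. Cold-expressed wild type gives no increase with ATP, so your students would conclude that DYRK1A cannot modify this serine. Stripping the mature enzyme with phosphatase would teach them the same mistake.

Give them Y319E, in which glutamate substitutes for the earlier phosphate. Y319D is usable as well, but you cannot swap in the neighbouring tyrosine, because Y321E and Y321D aggregate. Induce a cold-shock construct with 1 mM IPTG and grow it for 24 hours at 6 °C. With GST at the N terminus and Twin-Strep at the C terminus, purify on Strep-Tactin and then glutathione beads, staying in the cold room throughout.

Allow 0.5 pmol of kinase per 100 µl reaction, in buffer with 5 mM MgCl₂. Two hours at 37 °C with 100 µM ATP fits your session. Try the batch yourself beforehand, checking that only the ATP tube gains p-Ser97.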